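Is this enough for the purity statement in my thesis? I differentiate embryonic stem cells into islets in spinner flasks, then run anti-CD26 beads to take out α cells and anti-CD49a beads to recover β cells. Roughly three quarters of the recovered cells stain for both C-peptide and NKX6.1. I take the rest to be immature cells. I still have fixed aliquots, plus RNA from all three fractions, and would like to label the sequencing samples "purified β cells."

Stain a spare aliquot for C-peptide and somatostatin before choosing that label. δ cells can come through this sort alongside β cells and could be half or more of your unexplained quarter. NKX6.1 cannot identify them, so you would attribute their RNA to β cells. Experience is mixed between labs, which is why you need your own count.

Spread the cells well, add DAPI, and tally several hundred per batch as C-peptide-only, somatostatin-only, both or neither. As fractions of all nuclei, the first two estimate β purity and δ carryover. Double-positive cells are polyhormonal. Give each fraction p a 95% margin of 1.96 × √(p(1−p)/n), where n is the number counted.

Use your saved RNA for INS, GCG and SST qPCR. Finding the most SST in the CD49a fraction would support carryover. Persistent GCG or many double-negative cells would call for glucagon and SLC18A1 staining too.

If δ cells are plentiful, write "β-enriched with δ cells," give the percentages, and co-stain any key gene's product with each hormone before assigning it.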